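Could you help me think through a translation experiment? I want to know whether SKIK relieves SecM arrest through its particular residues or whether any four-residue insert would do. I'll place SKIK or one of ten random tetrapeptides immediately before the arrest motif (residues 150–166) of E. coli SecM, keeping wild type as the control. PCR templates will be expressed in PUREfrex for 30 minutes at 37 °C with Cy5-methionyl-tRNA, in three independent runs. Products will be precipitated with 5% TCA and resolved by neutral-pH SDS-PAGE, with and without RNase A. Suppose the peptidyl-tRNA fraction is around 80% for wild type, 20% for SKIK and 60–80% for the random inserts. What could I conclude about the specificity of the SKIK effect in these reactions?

I picture myself as the nascent chain. As my arrest motif is made, the four inserted residues sit just ahead of it inside the exit tunnel, where they can alter my contacts and compaction. Any insert displaces my native upstream residues equally, so the random peptides control for spacing, and they lose at most 20 percentage points against SKIK's 60.

Once stalled, I wait for the rest of the half hour. Could I lose my tRNA and merely look released? PUREfrex has no added peptidyl-tRNA hydrolase or rescue system, TCA stops translation while preserving my ester bond, and the neutral gel protects it too. Handling would have to strip about three quarters of SKIK chains while sparing wild type, which is implausible given the same linkage.

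I might also stall and then resume before the acid arrives. That is plausible, so the endpoint cannot distinguish less frequent arrest from shorter arrest, but either is relief.

I would conclude that the effect is sequence dependent in these reactions: adding any four residues is insufficient, and SKIK relieves arrest far more than all ten alternatives. That does not make SKIK unique or identify the residues responsible. Alanine substitutions, scrambled orders and a synonymous recoding would refine it.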